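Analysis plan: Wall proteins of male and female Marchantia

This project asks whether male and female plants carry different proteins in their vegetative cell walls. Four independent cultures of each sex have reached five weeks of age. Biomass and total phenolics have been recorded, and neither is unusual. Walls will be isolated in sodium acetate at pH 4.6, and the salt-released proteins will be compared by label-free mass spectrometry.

Peptide intensities arise only from proteins that come through homogenization in an extractable, recognizable form. Blending brings Marchantia's phenolics into contact with oxidizing enzymes, and the dark products can become attached to proteins. Unequal damage could then resemble a sex difference. Ordinary phenolic totals offer no reassurance, and DTT alone fails to stop the reaction, probably in part because acid suppresses its reactive form.

We will therefore protect every sample before disruption, since later gel filtration cannot decolorize it. The grinding medium, 5 mM acetate with 0.4 M sucrose and 1% polyvinylpolypyrrolidone, will receive fresh 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and protease inhibitors. TCEP retains its activity in acid. We will reset the pH to 4.6 and blend at 4°C.

Each preparation will use 35–40 g of tissue. Extracts will proceed to digestion if they are light brown and give distinct, consistent SDS-PAGE bands. Because TCEP's effect on yield has not been quantified, we will first measure recovery from spare thalli with and without it. Conclusions will cover salt-extractable proteins only.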